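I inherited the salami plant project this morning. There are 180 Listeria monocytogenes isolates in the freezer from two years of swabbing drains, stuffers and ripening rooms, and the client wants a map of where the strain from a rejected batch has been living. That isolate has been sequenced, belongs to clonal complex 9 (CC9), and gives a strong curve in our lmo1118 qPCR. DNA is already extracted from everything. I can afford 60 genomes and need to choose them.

My first impulse is to run the CC9 assay and pick sixty positives. But that strong curve only tells me about one isolate. Its closest relatives could have lost lmo1118 while barely changing elsewhere, and I'd leave their rooms off the map. I should drop an isolate only when I can show it belongs to another CC.

First I'll ask for the plant's typing history, falling back on the usual meat-sector CCs, and look for marker loss in any old genomes.

Next come cutoffs. I'll run known positives and negatives for every assay at the same input as my samples, say 5–15 ng per reaction, and draw each cycle threshold limit just above the early group of true positives. The wrong CC can amplify several cycles later and still pass a published limit. Anything in that gap stays unassigned, because a false label could cost me a match.

Then I'll run CC9 on all 180 and keep the positives. Negatives go through the other assays one at a time, most frequent CC first, with clear positives dropping out.

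The leftovers get first claim on sequencing once I've confirmed their species. I'll spread the other slots over CC9 positives from different rooms and months, saving a few to verify exclusions. If sixty won't stretch, I'll sample both leftovers and positives and mark the unsequenced ones unresolved. Only genome-wide closeness to the batch isolate earns a dot on the map.

Finally, I'll estimate the missed share of CC9 as Uf/(P + Uf), with P marker positives, U leftovers, and f the proportion of sequenced leftovers that prove to be CC9. For those, I'll look for lmo1118 in the reads to tell deletion from PCR failure, as assemblies are unreliable there. Evidence for heavy loss is thin, so this plant could show almost none. I need my own figure.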